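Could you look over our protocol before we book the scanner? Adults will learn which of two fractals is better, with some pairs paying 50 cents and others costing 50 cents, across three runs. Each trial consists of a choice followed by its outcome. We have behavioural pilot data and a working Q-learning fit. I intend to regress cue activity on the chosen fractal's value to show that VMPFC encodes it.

Your protocol needs a confidence rating on every trial. Confidence climbs with chosen value (Qc) and also correlates with VMPFC activity, so your regression could label a confidence signal as value. Accuracy and response times are inadequate substitutes.

1. Display the fractals for 1.5–3.5 seconds, and reveal the button mapping after a jittered delay to separate evaluation from movement.
2. Before feedback, ask how likely it is that the better fractal was picked, from 50% to 100%. Randomise and log the cursor's start.
3. Make honesty pay. On randomly selected trials, draw r between 50% and 100%. If the rating reaches r, award a bonus for a correct choice. Otherwise, award it with probability r.
4. Compare your Q-learning fit with models using context-relative outcomes and separate learning rates for confirming and disconfirming feedback. The winner must reproduce the learning curves, because poor value estimates hand confidence an advantage.
5. Build a GLM with cue, response, rating and feedback events. Modulate the last three by response side, cursor displacement and prediction error, respectively.
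6. Establish the conventional effect by modulating the cue with Qc, unchosen value (Qu) and any context value.
7. Now run the decisive model, with Qc and confidence on a single cue regressor covering gains and losses. Turn off serial orthogonalisation. Z-score both within participant and run so their coefficients are comparable. Scaling within conditions would erase the gain–loss difference.
8. In an independent VMPFC mask, test both coefficients against zero and compare them with a paired t-test. Report value coding beyond confidence only if Qc holds up.

Afterwards, inspect the Qc–confidence correlation, since heavy overlap blurs both estimates. Refit with a cue regressor per condition, and test whether activity follows |Qc − Qu| and the previous rating, which also predict confidence.

If Qc drops out, value signals could still be present. Ratings may capture internal value better than your model does, and requesting them might alter what VMPFC computes.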